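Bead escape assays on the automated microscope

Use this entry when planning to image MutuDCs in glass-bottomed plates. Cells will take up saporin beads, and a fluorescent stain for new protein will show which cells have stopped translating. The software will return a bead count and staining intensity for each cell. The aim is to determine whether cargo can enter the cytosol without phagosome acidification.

The customary design compares vehicle with bafilomycin, and its flaw is assuming that treated phagosomes stay neutral. In MutuDCs, 0.5 µM bafilomycin can leave a faint acid signal and continued escape, while ammonium chloride abolishes the escape readout. This varies from lab to lab, so check it on our cells.

1. Assign wells to vehicle, 0.5 µM bafilomycin A1 and ammonium chloride. The two drugs raise pH differently and can give different answers.

2. Prepare parallel wells with 3 µm beads labelled with 0.2 mM pHrodo and coated with 1 mg/mL ovalbumin. Image them live, at fixed exposure, with the escape assay's doses and timing. One endpoint could miss a passing drop.

3. Clamp standards with ionophores at neutral pH and about 6.5. If they look alike, improve the imaging before proceeding, because a flat trace would tell you little.

4. Titrate ammonium chloride and start with the lowest dose that flattens the trace, to limit side effects. Confirm that cargo still leaves the beads and the translation stain still works, as either failure could distort the result.

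5. Load beads with saporin from 1 down to 0 mg/mL, holding total protein at 1 mg/mL with BSA. Halving cargo can cost only a few percentage points of responding cells, so this curve shows what inhibition you could miss.

6. Analyse cells with exactly one internalised bead, so that uptake differences do not pass for changes in escape.

7. Compare the bafilomycin trace with the neutral standard. Brightness above it, beyond replicate scatter, shows remaining acidification, though not that it drives escape. A match throughout means bafilomycin suffices at this resolution.

8. Interpret an ammonium chloride block narrowly. A mild acid trigger is unproven, and swelling, rerouted traffic or reduced release are alternatives.

9. If escape continues at verified neutrality, record acidification as dispensable within assay sensitivity. If it continues with mild acidity, record only that strong acidification is unnecessary.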